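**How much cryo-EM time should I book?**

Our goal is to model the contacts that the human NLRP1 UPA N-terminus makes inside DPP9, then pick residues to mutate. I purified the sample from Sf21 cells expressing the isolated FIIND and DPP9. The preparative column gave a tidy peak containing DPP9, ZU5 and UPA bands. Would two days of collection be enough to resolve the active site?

**Best answer:** Hold off on booking, because that active site is probably empty, however many images you collect. The segment you want belongs to a second, free UPA. Your UPA band comes from cleaved FIIND, which stays locked together until you denature it. That FIIND binds DPP9 well enough to give a tidy preparative peak, but it donates hardly any free UPA.

Remake the sample by coexpressing DPP9, cleavable GST–FIIND (1064–1376, ideally M1184V) and a separate SUMO–UPA. This last construct matters most. Put residue 1213 immediately after SUMO, with no linker, so that processing in the cell exposes the native terminus. Purify through GST, remove the tag, and keep the sized fractions that are clear of void and oligomers.

Experience elsewhere is mixed, so test batches with and without SUMO–UPA by SEC–MALS at 0.5–1 mg/ml. Without it, expect the weak binary complex to fall back to DPP9 dimer, around 200 kDa. With it, expect a split peak whose earlier part fits to 250–265 kDa. Freeze that material, and classify the protomers separately, since occupancy on grids may differ and both need not be loaded.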